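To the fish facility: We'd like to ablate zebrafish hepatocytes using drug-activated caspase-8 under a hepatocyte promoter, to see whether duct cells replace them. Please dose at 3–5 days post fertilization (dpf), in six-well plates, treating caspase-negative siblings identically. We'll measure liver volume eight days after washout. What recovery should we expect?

Drug side effects are the usual concern, but your treated siblings cover those. I'm more interested in your using a short pulse on an organ still being built. Whatever a treatment fails to reach can supply the growth you later measure. Plasmids electroporated from the adult mouse brain's ventricle, for instance, label lining cells yet miss nearly all the stem cells that form spheres in culture.

I suspect that young hepatocytes could activate your promoter after washout and restore the liver, masking what ducts can do. In the pancreas, ablation during rapid acinar proliferation at 5–7 dpf spares about 6%, which promptly regrows. At 7–9 dpf, loss is virtually complete and recovery delayed, yet volumes look alike eight days on.

Let's time your ablation by the liver's own slowdown. We'll locate it with 48-hour EdU labelling at successive ages, pilot treatment before and after it, and count hepatocyte nuclei two to four days after washout. A suitable window should leave almost none.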